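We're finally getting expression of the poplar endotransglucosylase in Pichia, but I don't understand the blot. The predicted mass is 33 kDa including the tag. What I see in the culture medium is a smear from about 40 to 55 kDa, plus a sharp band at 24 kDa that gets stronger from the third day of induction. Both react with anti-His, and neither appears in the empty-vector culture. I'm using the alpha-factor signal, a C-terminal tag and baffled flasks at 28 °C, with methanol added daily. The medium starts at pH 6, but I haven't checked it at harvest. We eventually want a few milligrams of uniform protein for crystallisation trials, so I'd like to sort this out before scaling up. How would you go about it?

The smear is most likely glycosylated enzyme, and the 24 kDa band a C-terminal proteolytic fragment. Uncleaved alpha-factor pro-region, which adds about 9 kDa plus glycans, could also contribute.

First, check the harvest pH and blot day 2 and day 4 medium with and without Endo H, after denaturation.

- Collapse to about 33 kDa confirms N-glycosylation.
- A band near 42 kDa suggests retained pro-region, so try the native signal peptide.
- A persistent smear suggests O-mannosylation, which jack bean mannosidase can trim.

Meanwhile, compare small cultures at 20 and 28 °C in BMMY with 100 mM potassium phosphate, pH 6, with and without 1% casamino acids. Sample daily and correct the pH, since acidification can encourage proteolysis. My bet is 20 °C with casamino acids, harvested at 48 to 72 hours. Keep the harvest cold and add PMSF. If clipping persists, try protease-deficient SMD1168, or map the cut and mutate it.

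For crystallisation, exchange into pH 7.5 buffer before nickel chromatography, because medium binds poorly and can strip the resin. The fragment will copurify, so follow native Endo H treatment with cation exchange and gel filtration, then check intact mass.

Test activity and solubility on a small deglycosylated portion first, and avoid mutating every glycosylation site. These enzymes often have a conserved glycan near the active site that helps stability.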